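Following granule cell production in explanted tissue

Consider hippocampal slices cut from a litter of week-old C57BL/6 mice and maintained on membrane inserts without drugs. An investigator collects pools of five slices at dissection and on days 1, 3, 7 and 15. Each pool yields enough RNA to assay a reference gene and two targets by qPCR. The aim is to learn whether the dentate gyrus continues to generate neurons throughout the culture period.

The two targets should be DCX and Hes5. NeuroD1 is tempting because it identifies differentiating progenitors in the animal, but in culture its bulk mRNA can remain near baseline for a fortnight while granule cell production falls roughly tenfold.

Subtract reference Ct from target Ct to obtain ΔCt. The percentage of baseline is then 100 × 2^−(ΔCt − mean day 0 ΔCt). Expect both transcripts to lose about half by day 3 and eventually reach 20–30%, which understates the cellular loss. These values rest on limited evidence, so confirm the trend with BrdU/Prox1 counts in sister slices.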